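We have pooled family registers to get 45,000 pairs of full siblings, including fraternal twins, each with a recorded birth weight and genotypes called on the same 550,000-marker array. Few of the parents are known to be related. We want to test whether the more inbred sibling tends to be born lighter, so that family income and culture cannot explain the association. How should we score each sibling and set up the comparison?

Siblings differ in inbreeding because meiosis deals each a different share of the segments their parents inherited from common ancestors. They also differ in how many common SNPs are homozygous by accident. Only the former reliably tracks rare recessive alleles, the apparent main source of inbreeding depression.

Score each sibling with F_ROH. Filter the autosomal calls at 5% minor allele frequency and 3% missingness, without pruning or imputing. Identify homozygous runs above 1.5 Mb and express their combined length as a fraction of 3,000 Mb. Subtract family means from birth weight, F_ROH and covariates such as sex and birth order, then regress the weight deviations on the others.

Pairing removes shared background but leaves measurement error. The convenient F_UNI includes those accidental matches, so expect it to recover only about var(F_ROH)/var(F_UNI) of the slope, using within-family variances. The shortfall is greatest when parents are barely related, and even F_ROH will then give wide intervals.

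Reports on the two scores are inconsistent, so include both sets of deviations in one regression and confirm which predicts weight.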